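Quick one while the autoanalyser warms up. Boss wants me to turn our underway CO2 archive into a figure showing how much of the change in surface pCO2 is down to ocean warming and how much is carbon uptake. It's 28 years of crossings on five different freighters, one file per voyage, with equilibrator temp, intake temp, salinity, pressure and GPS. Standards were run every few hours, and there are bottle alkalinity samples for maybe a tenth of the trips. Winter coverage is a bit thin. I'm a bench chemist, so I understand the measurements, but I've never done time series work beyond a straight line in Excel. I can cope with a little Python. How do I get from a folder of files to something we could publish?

The standard route is the Takahashi decomposition, which splits pCO2 into thermal and non-thermal parts. First check whether your voyages are in SOCAT, as much of the quality control may already be done.

Use pandas to build one table, keeping ship and voyage labels. Calibrate against standards interpolated in time, convert to pCO2 with pressure and water vapour corrections, then multiply by exp[0.0423 × (intake T − equilibrator T)], allowing for the pipe lag. Compare ships where they overlap, especially their intake thermometers, since a 0.1°C error is about 1.5 µatm.

Divide the route into a few regularly crossed regions and average by voyage, then month, so that minute readings don't count as independent. For each region, the thermal series is mean pCO2 × exp[0.0423 × (T − mean T)], and the non-thermal series is observed pCO2 × exp[0.0423 × (mean T − T)]. Use intake temperature and fixed, seasonally balanced means.

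In statsmodels, fit each series with a straight line plus annual and six-month sine and cosine terms, which stops uneven seasonal coverage posing as a trend. Get confidence intervals by resampling blocks of two or three years. Leave winter gaps unfilled, and rerun without winter and without each ship in turn. If winter changes the answer, report the well-sampled seasons only.

Before calling the thermal part ocean warming, check that your tracks warmed like their region. Routes shifting into colder or warmer water can erase, reverse or inflate the trend, even after adjusting for latitude. Fit the same model to a gridded temperature product such as OISST twice, once at your sampled positions and months, averaged as above, and once for the whole region and all months. If the slopes differ, plot positions by year and redo both pCO2 parts on consistently crossed grid cells. If disagreement remains, report the trends as applying to your tracks only.

The non-thermal part also includes changes in alkalinity, salinity, mixing and biology. To isolate carbon, fit your bottle alkalinity against salinity, check that the relationship holds over time, and calculate dissolved inorganic carbon with PyCO2SYS. Then vary temperature, carbon, alkalinity and salinity one at a time. Call the result carbon accumulation, since these data alone can't prove it came from the air.

Plot the deseasonalised observed, thermal and non-thermal series, with slopes in µatm per year. The two parts should roughly sum to the total. For scale, atmospheric CO2 has risen about 2 µatm a year, while warming of 0.02°C a year adds about 0.3. Get one voyage working before looping over the folder.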